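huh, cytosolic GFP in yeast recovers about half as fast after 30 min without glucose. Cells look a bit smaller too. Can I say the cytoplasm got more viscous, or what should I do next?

Not yet, though you can say GFP recovery is slower. Glucose-starved yeast are known to shrink and become more crowded, which fits your observation, but their cytosol also acidifies, which can change both macromolecular assembly and GFP fluorescence. Viscosity is only one interpretation.

First check the measurement, because in a cell this small, recovery depends on geometry and on how much of the pool you bleach. Bleach half the cell briefly, image every 10 to 20 ms, normalize to whole-cell signal, and fit D using each cell's dimensions. Shrinkage alone should speed equilibration, but an enlarged vacuole can obstruct it. Bleach a few whole cells in each condition too, since any quick recovery there reveals reversible GFP darkening.

Then compare glucose medium, starvation medium with sorbitol replacing the glucose at equal osmolarity, and glucose medium with enough sorbitol to match the shrinkage. Image that last group promptly, before they adapt. If matched shrinkage reproduces the slowdown, crowding is a good explanation. If it doesn't, measure pH with pHluorin and try starving in medium buffered near pH 7.

Adding glucose back is the easiest experiment to start with, as reversal within minutes argues against damage. For a claim about the cytoplasm's physical properties, add an independent probe, such as tracking 40 nm GEM particles.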